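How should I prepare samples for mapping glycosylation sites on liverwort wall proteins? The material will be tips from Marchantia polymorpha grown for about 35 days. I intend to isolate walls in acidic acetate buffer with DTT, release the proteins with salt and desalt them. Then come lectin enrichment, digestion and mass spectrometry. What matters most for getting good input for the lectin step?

Put 10 mM TCEP, 20 mM DTT and PVPP (start at 1%) in the buffer before grinding. At pH 4.6, tips this old give dark brown or blackish wall extracts even with DTT, and 10DG desalting won't keep that color off your lectin. The combination gives light brown material fit for proteomics, although TCEP's own part is likely rather than proven. First run a small batch beside one lacking TCEP, matching PVPP, timing and final pH. Scale up for enrichment with whichever stays pale and gives sufficient protein with clear gel bands.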